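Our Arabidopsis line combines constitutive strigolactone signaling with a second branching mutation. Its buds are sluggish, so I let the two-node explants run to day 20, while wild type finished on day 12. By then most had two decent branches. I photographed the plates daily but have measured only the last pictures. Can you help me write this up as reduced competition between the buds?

Those eight extra days gave a winning branch time to finish growing and its suppressed partner time to draw level. Lines of this kind can behave that way, leaving equal branches despite strong competition.

Before writing, measure the earlier photographs and plot each explant's top length against its bottom length in date order. An elbow, running along one axis and then toward the diagonal, reveals that the buds took turns. Check whether the second started as the first slowed. Tally elbows, diagonals and single-winner paths for both genotypes. Your conclusion needs an excess of diagonals.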